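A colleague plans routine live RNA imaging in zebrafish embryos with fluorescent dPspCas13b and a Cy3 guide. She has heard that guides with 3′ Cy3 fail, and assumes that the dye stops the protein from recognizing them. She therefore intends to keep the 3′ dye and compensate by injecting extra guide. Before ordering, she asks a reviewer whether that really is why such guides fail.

The failure is real: Cy3 on the 3′ end, which is the direct repeat, abolishes labeling. Her explanation is plausible, since the dye could distort the guide enough to prevent recognition, but lost labeling does not by itself show which step went wrong. That is too weak a basis for expecting extra guide to help. Synthetic guides bearing Cy3, 2′-O-methyl 3′-phosphorothioate or both on the 5′ spacer end work, with better signal-to-noise than unmodified transcribed guides. She should move Cy3 to the 5′ end and keep the standard dose.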